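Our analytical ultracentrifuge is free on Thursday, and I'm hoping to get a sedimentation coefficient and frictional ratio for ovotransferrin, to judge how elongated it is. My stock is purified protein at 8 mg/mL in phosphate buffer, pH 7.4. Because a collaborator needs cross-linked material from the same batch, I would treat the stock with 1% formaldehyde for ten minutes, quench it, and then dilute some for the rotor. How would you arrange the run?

A quick fit would assign the protein fast-sedimenting species that your preparation had created. Purified ovotransferrin aggregates within ten minutes of meeting 1% formaldehyde, and in your schedule that happens before dilution. Your collaborator could find mostly sensible cross-links in the very same material, so those cannot vouch for it.

Treat the stock with 1 mM bis(sulfosuccinimidyl)suberate, known as BS³, which preserves ovotransferrin's overall shape at 8 mg/mL as judged by X-ray scattering. First reserve some untreated protein. Dissolve the reagent in your phosphate buffer at the last moment, give it half an hour with the protein, and finish with 20 mM Tris-HCl at pH 8.

Exchange both portions into the same buffer and compare their small-angle X-ray curves after subtracting background and scaling for concentration. Added intensity at scattering vectors below roughly 0.5 nm⁻¹ signals aggregation. Then dilute both and spin them in neighboring cells.

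Since attached linker adds a little mass, quote the native coefficient and frictional ratio from the untreated cell, and send your collaborator the BS³ batch when its scattering matches.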